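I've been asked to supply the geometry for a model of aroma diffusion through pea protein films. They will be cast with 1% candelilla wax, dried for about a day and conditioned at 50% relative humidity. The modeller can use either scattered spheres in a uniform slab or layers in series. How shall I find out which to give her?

What she needs is the position of each substance, whereas the obvious image would give me the contours of a broken edge. Contours reveal lumps readily, but can run straight across a change of material.

That is probably why freeze-fracture SEM of these films can show globules in a compact, unlayered matrix even when some wax has segregated to both faces. I would hand over "spheres", and she would attribute any resistance from the surface layers to the bulk.

So I'll dye the wax with Sudan III before emulsifying and keep the drying unchanged. I'll view cross-sections at about 200× by differential interference contrast, with a wax-free film to expose false edge bands. Then I'll image each face by SEM at 1000–2500× over several fields, underside included. If I find dyed bands as well as globules, she gets surface layers around a core containing spheres.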